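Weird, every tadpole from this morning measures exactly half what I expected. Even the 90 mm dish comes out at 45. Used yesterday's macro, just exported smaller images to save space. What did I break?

Almost certainly just the scale. Your exports are half as many pixels across, but the macro still uses yesterday's pixels per millimetre.

Halve that value (or double it if it's in millimetres per pixel), then rerun and check that the dish reads 90 mm. In ImageJ, look for the Set Scale line in the macro or a leftover Global calibration.

You can also rescue this morning's numbers by multiplying lengths by two and areas by four. Rerunning is safer if the macro has size filters or other settings in pixels, and use the originals if thin tail tips have blurred. Calibrating from the dish in each batch will stop it happening again.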